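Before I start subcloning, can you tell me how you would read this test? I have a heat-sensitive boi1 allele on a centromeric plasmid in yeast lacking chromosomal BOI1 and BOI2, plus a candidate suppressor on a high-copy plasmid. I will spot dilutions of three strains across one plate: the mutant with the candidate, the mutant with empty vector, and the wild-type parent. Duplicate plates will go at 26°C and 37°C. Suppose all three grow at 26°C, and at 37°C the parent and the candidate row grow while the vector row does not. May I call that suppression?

Yes, that result would be suppression, and you can go on using 37°C for this mutant.

Growth at 37°C is misleading when the mutant can manage it unaided. In yeast deleted for BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. With such an allele, any plasmid could look like a suppressor on the hotter plate, so those alleles are tested at 35°C.

Your empty-vector row settles the matter. It contains the same mutant, on the same agar, at the same temperature, and it fails. The temperature alone therefore does not permit growth of your strain. Even if the incubator is a little off its setting, both rows experience the same error. You would have seen the mutant fail under exactly the conditions in which the candidate rescues it, and that is what a restrictive temperature requires.

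I would proceed in the usual way.

1. Grow the three strains at 26°C in medium that selects for their plasmids, using fresh transformants of the purified candidate and of the vector.
2. Bring the cultures to the same density and spot identical serial dilutions, keeping the rows together on each plate as you intend.
3. Incubate the plates at 26°C and 37°C for two days.
4. Check that the mutant rows grow comparably at 26°C, which shows that you loaded similar numbers of live cells.
5. Compare the candidate with the vector at 37°C, and use the parent to judge how complete the rescue is.
6. Subclone the insert and test each fragment in the same way, with an empty-vector row on every plate.

You do not need to repeat the work at 35°C to justify this reading. If the plates come out as you describe, record the plasmid as a high-copy suppressor of this allele at 37°C and begin subcloning.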